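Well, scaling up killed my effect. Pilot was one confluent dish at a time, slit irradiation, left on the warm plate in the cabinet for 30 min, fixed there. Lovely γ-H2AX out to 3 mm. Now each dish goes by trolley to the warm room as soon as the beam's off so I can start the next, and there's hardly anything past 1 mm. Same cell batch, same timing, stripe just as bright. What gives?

The trolley ride is probably stirring away your signal. Confluent cells appear to relay and regenerate it through ATP release, IP3 and calcium, so it can reach further than diffusion alone would take it. Sloshing probably weakens that relay by diluting the messengers that build up in the still layer above the cells. The stripe stays bright because that damage is direct. Cooling in transit is the runner-up, since warm air reheats a dish much more slowly than a plate.

Not every cell type may be sensitive to movement, but one session should separate the two causes. Run these in duplicate with matching shams:

1. Repeat the pilot exactly, to confirm that the 3 mm spread is still there.
2. Leave a dish on the cabinet plate, but rock it after exposure for as long as the trip takes. Losing the spread here points to mixing.
3. Wheel a dish over on a prewarmed block in an insulated box. If this restores the spread and rocking does no harm, it was cooling, and the box is your fix.

If it's mixing, get your throughput by irradiating several dishes at once under a longer or multiple slit, then leaving them all untouched and fixing in place. Check each position's dose with film. Don't park finished dishes in the cabinet during later exposures, because they'll collect scatter.

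If they have to travel, try about 1% methylcellulose or a thin low-melting agarose overlay to suppress flow, checking first that it preserves the effect in a stationary dish. Treat trolley results as probable underestimates until they match stationary ones. Wheeling the shams too won't correct the loss, because they have no bystander signal to lose.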